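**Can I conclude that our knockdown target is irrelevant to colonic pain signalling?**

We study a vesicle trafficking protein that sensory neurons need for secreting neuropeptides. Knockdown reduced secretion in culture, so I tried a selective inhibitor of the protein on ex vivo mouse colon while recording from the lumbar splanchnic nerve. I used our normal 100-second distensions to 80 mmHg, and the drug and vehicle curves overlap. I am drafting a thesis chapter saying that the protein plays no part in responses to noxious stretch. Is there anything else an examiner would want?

**Best answer:** That conclusion would mistake an insensitive assay for an unimportant protein. Even blocking NK1 receptors makes no detectable difference to a ramp like yours, probably because it ends before much substance P is released. Your curves could overlap whether or not the inhibitor worked. With sustained filling to a higher pressure, about a third of the response becomes peptide dependent, and you can test your idea properly.

Start by quieting the muscle with 10 µM atropine and 10 µM nifedipine. Use spare tissue to see how long 1 mL/h takes to reach 120 mmHg. You want about 10 minutes, so alter the flow if needed and keep it constant thereafter.

In each new colon, take two ramps from 0 to 40 mmHg at that flow and make sure the responses are stable. Do not go higher, because you want to avoid releasing peptide before the drug arrives. Next, pretreat with inhibitor, vehicle or 10 µM aprepitant, using different colons for each. Leave the treatment on while you run the one test ramp from 0 to 120 mmHg.

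For analysis, plot 100 × (firing − resting firing) / (peak increase on reference ramp two) against pressure. Vehicle curves should top out at roughly two and a half times the reference. Compare both the curves and the areas beneath them, and verify that compliance is similar across groups.

If aprepitant works and your inhibitor does not, you have a meaningful negative. If neither works, the question remains open. If both work, your existing short-ramp data become an asset, because they argue against a general loss of excitability.

Tell your examiner that the protocol has a narrow evidence base, uses supraphysiological pressure, and changes rate, duration and pressure together. It also only infers release. To show reduced release directly, assay bath substance P with thiorphan and captopril, each at 10 µM, to prevent breakdown.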